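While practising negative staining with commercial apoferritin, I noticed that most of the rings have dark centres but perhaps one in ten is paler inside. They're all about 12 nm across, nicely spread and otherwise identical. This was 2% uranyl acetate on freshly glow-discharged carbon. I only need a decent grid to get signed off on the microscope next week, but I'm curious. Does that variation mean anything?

That variation is normal, and it sounds as though you already have a grid good enough for your sign-off. Apoferritin is a hollow shell with a cavity about 8 nm across. When uranyl acetate gets inside, the centre scatters electrons strongly and looks dark, while the protein shows as a pale ring. The paler centres are most likely shells that took up less stain before the grid dried. Stain has to enter through narrow channels or small defects, so the filling is rarely uniform, and one in ten is no cause for concern.

Leftover iron wouldn't explain the pale ones, since an iron core makes the centre darker. With the same diameter and a clean outline, there's also no reason to suspect a contaminant.

For next week, keep the same dilution, glow discharge settings and blotting routine. Spin the stain for a few minutes beforehand to remove precipitate, and make two or three grids so you can choose the best. Keep this one in a grid box somewhere dry as a backup, since stained grids usually last for months. At the microscope, find an area of thin, even stain and use around 50,000 times magnification with 1 to 1.5 µm underfocus. Focus and correct astigmatism on neighbouring carbon, then move to a fresh patch for the picture.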